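A structural biologist would naturally assume that a pocket mutant which still folds has lost only its ligand. Yet in some kinases, the domain bearing the pocket also touches and activates the catalytic domain. The mutation can perturb that surface as well, which possibly accounts for the lost activity. Whenever two functions share a structure, damage to both can be charged to one.

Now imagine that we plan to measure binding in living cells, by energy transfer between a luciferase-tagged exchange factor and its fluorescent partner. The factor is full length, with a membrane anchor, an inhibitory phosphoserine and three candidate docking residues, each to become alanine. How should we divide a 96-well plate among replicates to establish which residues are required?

Our alanines are the pocket mutation over again, and the other function at risk is control of that phosphoserine. If it is disturbed, more replicates will only make a false requirement look more convincing. We have grounds to check, because in GEF-H1 the S399A substitution prevents IKKε binding by driving up inhibitory phosphorylation at faraway S886.

So allocate constructs before replicates. You need eight: wild type and three mutants, each with the inhibitory site intact and unphosphorylatable. Ten wells apiece leaves sixteen for assay controls. Blot matched cultures for phosphorylation at that site relative to total factor, and compare doubles with the inhibitory-site mutant. Where phosphorylation climbs and the double recovers its signal, strike that residue from your list of requirements.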